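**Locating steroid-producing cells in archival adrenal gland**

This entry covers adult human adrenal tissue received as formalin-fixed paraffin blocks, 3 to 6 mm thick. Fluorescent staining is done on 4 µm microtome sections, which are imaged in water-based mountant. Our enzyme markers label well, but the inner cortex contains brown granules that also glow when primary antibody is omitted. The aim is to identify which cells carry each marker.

Most people would first try copper sulfate after immunostaining, and here that is correct. That order causes trouble in thick, solvent-cleared tissue, where it suppresses specific labeling and copper should come first. These specimens are stained as 4 µm sections, so the routine order stands.

1. Complete the established staining through the final secondary wash, since the markers already work.
2. Rinse briefly in water, because leftover phosphate can precipitate copper.
3. Apply 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, in a dark chamber to dim the lipofuscin. Begin with ten minutes and use the shortest effective time, as a modest drop in signal is expected.
4. Rinse in water and then PBS to remove excess copper, and mount.
5. Validate each marker on serial sections with and without copper, including no-primary slides, because outcomes are mixed across laboratories.
6. Hold acquisition settings constant and record background and background-subtracted signal separately, so that overall dimming is not mistaken for improvement. Proceed when the granules fade and labeled cells remain distinct.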